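In untargeted LC-MS of hair milled with steel beads in XXTuff reinforced plastic tubes, extracting with methanol in the milling tube gives more contamination than transferring the dry powder to a clean tube first. Staying in one tube saves powder but raises the background, so blank filtering can discard real metabolites that overlap with contaminants.

A likely explanation is that the beads scratch the wall and solvent then extracts compounds from the plastic. The tube might instead leach even when unscratched, or the beads might carry residue. Transferring helps in each case, because it leaves both tube and beads behind.

Make the transfer and weighing part of your procedure. The other settings below are one workable way to prepare the samples.

1. Rinse the milling tubes three times with 1 mL of methanol. Wash the beads three times each with water and isopropanol. Dry both.
2. Vacuum-dry the washed hair to constant mass, allowing about five hours. Even hair that seems dry holds water.
3. Cut the hair into roughly 1 cm pieces and mill it dry with three beads for about 30 seconds. In a Mini-BeadBeater-24, longer milling does not increase the feature count.
4. Transfer the powder, without beads, to a clean, tared Eppendorf tube and weigh it. Do not scrape or rinse the milling tube into the sample.
5. Add 1 mL of methanol, sonicate on ice for one hour, and centrifuge. Dry the supernatant and redissolve it in 100 µL of 1:1 acetonitrile and water.

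Divide each intensity by the transferred powder mass to correct for powder left behind. The transfer keeps contamination low but may not eliminate it, so still carry blanks through every step, including milling and a mock transfer. One usable cutoff is to discard features below three times their blank intensity.

Extracting in the milling tube is still right for a targeted assay whose milled blanks and spiked samples show no interference or suppression, or for a readout that cannot respond to the contaminants.

The effect is not established for other plastic tubes, beads, solvents or dry samples, but transferring is cheap, so do it there too. If powder is too scarce to spare, first compare triplicate blanks extracted in milled tubes with mock-transfer blanks, and transfer if the milled ones are dirtier.

For untargeted hair work, move the dry powder to a clean tube and weigh it before adding any solvent.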